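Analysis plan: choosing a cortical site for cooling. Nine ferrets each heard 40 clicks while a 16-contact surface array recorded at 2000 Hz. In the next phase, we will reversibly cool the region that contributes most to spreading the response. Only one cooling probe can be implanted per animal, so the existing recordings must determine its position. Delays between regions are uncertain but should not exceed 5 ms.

We will rank candidate sites by fitting a General Linear Kalman Filter to each click separately and then averaging the connectivity. At this sampling rate and customary adaptation constants, one model fitted to all clicks can generate enough spurious links to misplace the probe, even while fitting the signals closely.

Models will have ten lags, covering 5 ms, with both adaptation constants at 0.02. Each trial's coefficients will be converted to squared partial directed coherence, normalized over each receiver's inputs. After averaging across trials and the response band, we will score each contact by its peak summed outflow to other contacts.

A site will be selected only if its margin over the runner-up has a 95% interval above zero when ferrets are bootstrapped. Its anatomical targets should also receive more influence than equidistant control contacts. Because these settings rest on limited evidence, the ranking must hold at orders 9 and 12 and constants of 0.03 and 0.05. We accept that separate fits peak somewhat late, since placement depends on location.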